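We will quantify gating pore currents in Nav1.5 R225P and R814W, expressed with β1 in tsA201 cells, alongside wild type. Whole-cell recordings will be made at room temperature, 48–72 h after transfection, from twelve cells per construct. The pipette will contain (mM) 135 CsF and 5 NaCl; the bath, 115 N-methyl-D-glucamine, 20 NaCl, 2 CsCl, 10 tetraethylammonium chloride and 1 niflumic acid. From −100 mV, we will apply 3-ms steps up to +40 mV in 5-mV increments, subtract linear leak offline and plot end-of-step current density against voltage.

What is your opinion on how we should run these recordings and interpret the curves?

I'd first compare the current being sought with everything else flowing at 3 ms. Gating pore currents are roughly a few pA/pF. Nothing listed blocks the central pore, and with 20 mM sodium outside and 5 mM inside, it could pass roughly 50–200 pA/pF at peak, reversing near +35 mV.

Will inactivation remove that in time? At room temperature, its time constant is around a millisecond at strong depolarisations and several milliseconds near −40 mV. I'd therefore expect several percent to over half of the peak to remain, enough to rival or swamp the signal. Linear subtraction cannot remove it, and wild type cannot correct for it because these mutations also alter gating. Voltage-sensor charge movement may leave a smaller contribution too.

As planned, I'd expect curves dominated by an inward sodium-current trough, with mutant differences easily mistaken for gating pores. I'd add tetrodotoxin, remembering that Nav1.5's IC50 is roughly 1–2 µM, so even 30 µM leaves about 5%. I'd also replace bath sodium with NMDG, omit pipette sodium, and measure late in steps of 50–100 ms. Keep P/N subtraction off and fit leak where the gating pore is closed. Only a mutant-specific outward caesium current surviving these conditions should be called gating pore current.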